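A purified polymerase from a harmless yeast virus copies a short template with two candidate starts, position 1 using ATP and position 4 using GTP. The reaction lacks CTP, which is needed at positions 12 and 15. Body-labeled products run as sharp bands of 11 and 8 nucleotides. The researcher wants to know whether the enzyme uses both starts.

Most people would first subtract each start from the first stop, obtain 11 and 8, and declare both starts active. But misincorporation or trace CTP can carry polymerase onward. A chain begun at 4 then ends before 15, and its length is also 11.

Hence, long band = upstream RNA + downstream read-through. Length supplies only the sum, so upstream RNA could be anything from none to all of it.

To separate the terms, repeat with γ-32P GTP as the only label, omitting phosphatase and including an inactive-enzyme control. Only chains begun at 4 retain this label, so a radioactive 11-mer demonstrates read-through.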